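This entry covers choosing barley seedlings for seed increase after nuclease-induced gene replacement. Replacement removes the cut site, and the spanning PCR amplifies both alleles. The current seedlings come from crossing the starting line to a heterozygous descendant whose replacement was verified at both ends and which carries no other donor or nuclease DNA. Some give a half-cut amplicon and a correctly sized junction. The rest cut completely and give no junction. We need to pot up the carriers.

1. Keep the half-cut seedlings with the correct junction, because they are the expected heterozygotes. Each received an intact site from the starting line and a replacement from its other parent.
2. Record the pedigree, because it justifies this reading. In primary transformants, the same pattern often comes from chimerism or from donor that recombined and integrated elsewhere, especially when it carries the target's promoter. There, fully resistant plants with a junction of any size would provisionally go first. These seedlings inherited a verified allele through a gamete, with no stray donor to imitate it and no nuclease to create new sectors.
3. Check that the starting-line control cut completely and the water control stayed blank, because incomplete digestion and contamination can spoil any genotyping run.
4. Discard the fully cut seedlings without a junction, because they inherited two original alleles. Expect them to make up about half the batch.
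5. Self the carriers as usual, because about a quarter of their offspring should be replacement homozygotes suitable for a permanent stock.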